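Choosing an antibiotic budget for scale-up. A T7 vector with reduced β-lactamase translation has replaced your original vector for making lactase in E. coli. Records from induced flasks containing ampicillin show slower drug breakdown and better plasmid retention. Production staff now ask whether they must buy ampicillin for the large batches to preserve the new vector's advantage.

Compare both vectors in induced, antibiotic-free cultures before ordering. The records make ampicillin look essential, yet the advantage may come from the lower cost of making the marker, a likely but unconfirmed mechanism.

Run ampicillin cultures in parallel. Every few hours through harvest, determine the fraction of colonies that are resistant and subtract the original vector's value from the new one's.

If the gaps match, the advantage does not require ampicillin. If omission narrows the gap, budget for selection. Assess contamination control and lactase yield separately, since retention establishes neither.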